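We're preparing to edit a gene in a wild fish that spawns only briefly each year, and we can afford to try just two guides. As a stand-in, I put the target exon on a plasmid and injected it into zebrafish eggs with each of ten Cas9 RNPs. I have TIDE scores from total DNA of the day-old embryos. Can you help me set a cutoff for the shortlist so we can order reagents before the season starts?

Hold off on a cutoff, as it could discard your best guides. Total DNA contains plasmid that never reached a nucleus and is probably unedited. Each score is then roughly the nuclear editing rate multiplied by the nuclear share of plasmid. You don't know that share, so you can't correct the scores, and real differences may be buried in trace noise.

Use the time before spawning to rescreen with a nuclear preparation. Give each egg 10 pg of plasmid, followed by a separate yolk injection of around 3 fmol of RNP, two times a genomic screening dose. Dechorionate and homogenize 20 embryos per guide at 24 hours, keeping everything cold. Sediment the material for 8 minutes at 10,000 × g. Then resuspend it and send it through 1 M sucrose for 8 minutes at 5,000 × g, repeating once. Only this pellet should be lysed for PCR and TIDE.

Shortlist the top two at matched doses. This assay is only lightly tested, so verify it with a cloned zebrafish target and a known guide. The scores are relative, and editing in your species will need its own confirmation.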